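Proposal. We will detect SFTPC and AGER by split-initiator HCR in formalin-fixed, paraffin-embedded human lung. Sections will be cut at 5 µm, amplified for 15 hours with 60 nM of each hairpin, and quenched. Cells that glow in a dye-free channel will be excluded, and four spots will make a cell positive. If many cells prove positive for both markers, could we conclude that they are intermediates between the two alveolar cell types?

Review. Autofluorescence is the obvious objection in lung, but the quencher and the dye-free channel address it. I am more concerned that a self-assembling detection reagent will be supplied generously and left for many hours. Under such conditions, even a slight tendency to give signal without a target can become visible, probably because surplus reagent clings to the specimen or starts assembling unprompted.

Here that reagent is the hairpins, and any stray spots they make will be scored as RNA. An ordinary SFTPC-positive cell needs only four in the AGER channel to become an "intermediate". The error therefore favours the hypothesis, and the result alone would not establish it.

Please tune hairpin concentration as well as amplification time. A shorter incubation would dim the true spots, which must be bright in this tissue, so keep the 15 hours and start at 6 nM per hairpin. For five slides, use 1 µL of each of the four 3 µM stocks in 496 µL of amplification buffer. This reportedly reduces nonspecific signal while leaving spots countable enough to classify cells, although the advantage rests on one laboratory's experience and its size is unmeasured. Compare 6, 20 and 60 nM on adjacent sections, each with a no-probe control, and count double positives at the lowest concentration that still detects both known cell types.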